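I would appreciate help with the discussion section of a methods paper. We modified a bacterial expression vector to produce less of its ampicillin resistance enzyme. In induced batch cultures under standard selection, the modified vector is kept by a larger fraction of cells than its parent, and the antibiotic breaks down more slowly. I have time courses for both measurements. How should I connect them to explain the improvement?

Paired trends like these arise because one edit does two things. Cells that make less β-lactamase destroy ampicillin more slowly, and they also spend less on the marker. The drug is often exhausted for most of production with either vector, so its survival can track retention while contributing almost nothing to it.

Before connecting your curves, repeat the comparison without antibiotic. Include both vectors, with and without drug, induced and uninduced. Sample from induction onward at intervals of a few hours, ending overnight. Score retention as the ratio of selective to nonselective colonies, at a dose that kills the host and spares all carriers. Subtract parent from modified retention in each condition. Also measure directly when the drug drops below the host's minimum inhibitory concentration, since half-lives predict this poorly.

Credit selection only to the extent that omitting the drug reduces the gain. If the gain is unchanged, call it independent of selection and suggest lower burden, stating that this is an inference. Expect loss to be delayed rather than prevented.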